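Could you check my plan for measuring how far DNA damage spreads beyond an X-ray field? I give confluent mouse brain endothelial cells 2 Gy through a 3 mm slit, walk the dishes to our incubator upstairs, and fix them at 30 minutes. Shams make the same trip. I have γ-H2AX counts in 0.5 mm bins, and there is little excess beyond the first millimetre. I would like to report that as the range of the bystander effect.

The usual approach is to subtract the shams and assume that this accounts for the trip, but shams have no radiation-induced signal to lose. Carrying dishes can reduce bystander damage even millimetres from the field. Cells appear to regenerate the signal through ATP release, IP3 and calcium, so mixing probably dilutes the messengers sustaining that relay more than it helps deliver them.

1. Arrange to keep dishes at 37 °C in the irradiator.
2. Leave one group motionless, with no medium change, and fix it there at 30 minutes. Carry another upstairs as usual and fix it at the same interval. Give each group its own shams.
3. Locate the field with radiosensitive film beneath each dish, taking two thirds of maximum intensity as the border.
4. In each bin, calculate 100 × positive nuclei / total nuclei and subtract the matching sham percentage.
5. Over a band chosen beforehand, such as 1.5–3 mm, subtract the carried excess from the stationary excess.

That difference estimates your handling bias. The evidence is too thin for a general correction factor, so describe your present counts as probable underestimates and take the range from the stationary dishes.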